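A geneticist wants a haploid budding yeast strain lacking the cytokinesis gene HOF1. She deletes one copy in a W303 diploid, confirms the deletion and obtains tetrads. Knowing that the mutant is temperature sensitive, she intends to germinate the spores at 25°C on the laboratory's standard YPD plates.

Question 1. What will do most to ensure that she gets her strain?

She should dissect onto fully supplemented, nonselective synthetic glucose plates, still at 25°C. Most of her mutant spores should then grow.

Question 2. Why is the cool incubator insufficient?

The temperature this mutant tolerates depends on its medium. In W303, hof1Δ spores die on YPD even at 25°C, so her original plan would yield only their wild-type sisters.

Question 3. Can she return to YPD once she has colonies?

No, because rich medium also harms established mutants. She should patch, score, cross and grow stocks on synthetic medium at 25°C.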